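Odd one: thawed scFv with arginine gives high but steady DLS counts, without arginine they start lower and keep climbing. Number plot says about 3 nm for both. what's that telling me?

Most likely both samples contain aggregate, and arginine is stopping or slowing its growth. Steady counts don't show that it saved any protein, because damage during freezing and thawing is over before you start recording. Both samples can still read 3 nm because the number plot is dominated by the most numerous small particles, even after heavy precipitation. Scattering rises with roughly the sixth power of diameter for small particles, so the counts could reflect a trace of aggregate or most of your scFv.

The high counts with arginine need their own explanation. First check that you're comparing derived count rates, since automatic attenuation can change the raw numbers. Then consider these, likeliest first:

- Aggregate formed during freezing or thawing and then stopped growing. You'd see a large peak in the intensity plot from the first time point, and spinning would lower the counts. Try snap-freezing small aliquots with 5 to 10% sucrose alongside the arginine, and thaw quickly.
- The arginine buffer itself scatters more, through its concentration or particles in the stock. The blank will be high too, so filter it at 0.1 µm and subtract the remaining background.
- More protein stayed soluble with arginine, while the other sample lost some as precipitate. Supernatant A280 will show this, in which case the higher counts are good news.

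The quickest check is to reopen your existing runs and compare intensity distributions and Z-averages over time. Then measure both buffer blanks, spin both samples at about 15,000 g for 10 minutes, and repeat DLS and A280 on the supernatants. If the arginine sample drops and stays low while the other climbs again, you have existing aggregate in one and continuing aggregation in the other. Allow five minutes for temperature equilibration. The fraction lost is 1 − A/A₀, where A is the supernatant A280 and A₀ is that of never-frozen material, though a benchtop spin can miss smaller aggregates.

I'd keep the arginine for now, but choose its dose by that loss, since preventing precipitation may take more than steadying the counts. Enter the correct buffer viscosity so the sizes are comparable. If the result is still ambiguous, run analytical SEC and compare total recovery as well as monomer percentage. It will also reveal scFv dimers, which DLS can't resolve from monomer.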